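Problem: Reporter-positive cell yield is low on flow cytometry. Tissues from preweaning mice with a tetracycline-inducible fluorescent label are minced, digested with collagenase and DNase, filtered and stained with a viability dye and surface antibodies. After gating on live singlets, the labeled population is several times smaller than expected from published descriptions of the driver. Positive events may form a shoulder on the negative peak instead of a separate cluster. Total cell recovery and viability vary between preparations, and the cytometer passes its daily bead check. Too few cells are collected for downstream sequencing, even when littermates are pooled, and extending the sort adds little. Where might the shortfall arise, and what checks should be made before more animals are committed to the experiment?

My first suspect is dissociation, with labeled cells dying or staying in undigested tissue, because recovery and viability vary. Weak induction is next, and the shoulder suggests gating may also miss dim cells. Beads test none of these.

Split tissue from one induced pup, sectioning half and digesting the rest. Examine native fluorescence in the sections, suspension and filter residue. Include an uninduced transgenic and a reporter-negative control.

If sections are bright but the suspension is depleted, compare 15, 30 and 45 minute digests with one enzyme lot and gentle trituration. Add dispase for epithelial targets, checking that surface epitopes survive. Reporter signal among dead cells suggests overdigestion, while fluorescent residue suggests underdigestion.

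If sections are sparse or dim, check genotypes and doxycycline delivery. Young pups do not eat chow, and milk may deliver too little. Try injecting them with 100 mg/kg intraperitoneally at the start of induction, keeping the dam on fresh 625 mg/kg chow. Compare with uninjected littermates, since maternal dosing may suffice for your driver. Continue doxycycline until harvest for a directly tet-driven reporter, and confirm that the published figures used comparable ages and dosing routes.

If the suspension looks good, backgate reporter events through scatter, singlet and viability gates. Check compensation, and plot the reporter against an empty neighboring channel to separate autofluorescence.

Before scaling up, reanalyze a pilot sort and count recovery, collecting into coated tubes containing serum. If yield remains low, consider surface marker enrichment, low-input libraries or, for fragile cells, single-nucleus sequencing.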